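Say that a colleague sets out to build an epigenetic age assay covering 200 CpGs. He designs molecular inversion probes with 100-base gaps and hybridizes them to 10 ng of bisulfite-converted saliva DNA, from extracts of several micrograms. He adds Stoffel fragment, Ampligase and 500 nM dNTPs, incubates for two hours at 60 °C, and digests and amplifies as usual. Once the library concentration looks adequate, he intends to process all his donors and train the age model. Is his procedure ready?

It needs revision first. His concentration reading includes empty circles, so it cannot show that the age markers were captured. His small input, short fill and high temperature each cut the best attainable insert fraction by more than half. In addition, 500 nM dNTPs can produce a lower share of insert-containing reads than 5–50 nM. That effect varies between labs and needs testing on his saliva DNA.

He should combine 100 ng of converted DNA with 25 pM of each probe, heat for 3 minutes at 98 °C and 30 minutes at 85 °C, and hybridize for an hour each at 54 °C and 50 °C. He should then add preheated enzyme mix, giving 50 nM dNTPs, and fill for 16 hours at 50 °C.

Otherwise identical reactions at 5 and 500 nM complete the comparison, with two captures per level. After sequencing, he should count anything under five bases between the arms as empty and compare insert fraction, unique on-target molecules and coverage at equal depth. He should run the donors at whichever level performs best and train the model on consistently covered CpGs.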